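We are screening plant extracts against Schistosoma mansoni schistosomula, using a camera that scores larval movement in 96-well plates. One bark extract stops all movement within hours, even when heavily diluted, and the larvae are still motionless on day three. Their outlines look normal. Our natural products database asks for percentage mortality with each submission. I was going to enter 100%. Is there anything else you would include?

Enter mortality as "not determined" and submit the result as motility inhibition. Your camera cannot tell a paralysed larva from a dead one. Juvenile liver flukes can lie immobile yet alive for days at doses far beyond those that stop them, so activity at high dilution offers no assurance of killing. How much this affects your larvae needs testing directly.

Validate a live/dead stain on untreated and heat-killed schistosomula first. As a starting point, adapt the liver fluke conditions: three washes in phosphate-buffered saline at 37°C, followed by 0.5 µg/mL fluorescein diacetate plus 4 µg/mL propidium iodide for 20 minutes at 37°C, protected from light. Untreated larvae should fluoresce green and killed larvae red. Also examine unstained, extract-treated larvae, because plant compounds can fluoresce.

Then stain the treated larvae directly after their final recording. Calculate mortality as 100 × red-only larvae / larvae examined, and give the green-only and ambiguous counts for each replicate too. An extract that only paralyses may still deserve follow-up.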